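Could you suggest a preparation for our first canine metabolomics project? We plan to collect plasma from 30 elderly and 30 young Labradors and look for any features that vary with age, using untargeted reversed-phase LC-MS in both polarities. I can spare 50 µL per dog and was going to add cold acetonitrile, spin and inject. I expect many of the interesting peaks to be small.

Add 5.6 µL of 10% aqueous formic acid to each 50 µL and mix before the acetonitrile goes in. Reaching 1% acid at this stage is known to lift average plasma signal in both polarities and improve reproducibility, mainly in positive mode, so use it for your dogs. Acetonitrile alone would give slightly more features but weaker, noisier measurements. Do not postpone the acid until the extract is finished, because it will not boost signal then. Treat every sample, blank and pooled control alike, with equal acid contact time, and then precipitate as you planned.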